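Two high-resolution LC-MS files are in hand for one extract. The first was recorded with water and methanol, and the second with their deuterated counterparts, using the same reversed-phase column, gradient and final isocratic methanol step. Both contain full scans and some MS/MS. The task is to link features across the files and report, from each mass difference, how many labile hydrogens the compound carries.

1. Split the ordinary run's features at the gradient's end. A single retention tolerance would lose long-tailed, polar-headed surfactants from the isocratic step, which deuterated solvents can bring forward by as much as ten minutes or so.
2. Link gradient features within roughly 0.4 min either way, since their drift is generally slight.
3. For all later features, search from two minutes ahead of the gradient's end to past the original position. Expect narrow, bunched peaks within three minutes after the gradient, but allow for unmoved ones.
4. Divide each mass difference by 1.00628. Subtract one for [M+D]⁺ or add one for [M−D]⁻ to obtain the count. Exclude carbon-13 peaks, which lie just 0.0029 Da below a one-deuterium shift.
5. Check fragments and whether homologues travel together, because broad searches invite false links.
6. Examine earlier full scans before declaring a feature absent or lengthening the run. Reacquire missed MS/MS over the broad interval.
7. Test a late surfactant standard in both solvent systems, as this behaviour is documented on only one column type.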